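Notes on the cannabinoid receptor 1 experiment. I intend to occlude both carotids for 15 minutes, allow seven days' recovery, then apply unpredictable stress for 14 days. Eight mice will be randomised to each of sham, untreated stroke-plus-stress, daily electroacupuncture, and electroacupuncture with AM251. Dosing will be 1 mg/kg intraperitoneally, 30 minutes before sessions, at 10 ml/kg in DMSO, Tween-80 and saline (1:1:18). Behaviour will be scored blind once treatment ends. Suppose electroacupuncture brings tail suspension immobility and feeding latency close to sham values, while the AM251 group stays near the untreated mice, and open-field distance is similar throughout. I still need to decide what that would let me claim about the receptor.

The AM251 mice receive solvent and injections as well as drug, so I would first ask whether those could erase the benefit. Your mixture delivers 0.5 ml/kg each of DMSO and Tween-80. Neither is wholly inert, but this is a conventional, generally tolerated vehicle. It would have to cancel almost the entire improvement on two measures while sparing locomotion, which is unlikely, and a daily injection adds little to two weeks of unpredictable stress. Giving the other groups matching vehicle injections covers this without extra mice.

AM251 could also worsen behaviour independently of electroacupuncture. Cannabinoid receptor 1 blockade can reduce appetite and increase anxiety, so feeding latency is the more vulnerable measure, and I would record home-cage intake and test at least a day after the last dose. Appetite would not readily explain tail suspension, though, where these antagonists tend, if anything, to reduce immobility. Similar open-field distances also argue against sedation. An independent effect that happens to offset both benefits is therefore the less likely reading.

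You could claim that AM251 prevents the antidepressant-like effect of electroacupuncture in this model, supporting a role for cannabinoid receptor 1 signalling in that benefit. Base this on the direct comparison of electroacupuncture with and without AM251. Systemic dosing would not locate the receptors or show that electroacupuncture increases their activity. To make the stronger claim that the receptor specifically mediates the effect, add a stroke-plus-stress group given AM251 alone.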